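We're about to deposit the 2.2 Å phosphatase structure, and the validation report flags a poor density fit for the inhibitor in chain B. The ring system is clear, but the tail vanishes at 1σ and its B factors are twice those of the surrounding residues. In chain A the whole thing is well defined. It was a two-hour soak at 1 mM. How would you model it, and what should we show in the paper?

I would keep the inhibitor in chain B and treat the tail as disordered. A clear ring with a vanishing tail suggests mobility, since low occupancy alone would weaken both.

1. Refine one occupancy for the whole ligand, because a short soak may not have filled the site. Ring B factors should end up near those of the neighbouring residues.
2. Calculate omit and polder maps, and inspect them at 3σ. Add a second tail conformation only if there is distinct density for it.
3. If the tail remains invisible, delete the unsupported atoms, keeping the full ligand identity and noting the omission in the deposition. Retaining them with high B factors is reasonable if weak density traces a path. Avoid zero occupancies, which look fully modelled in most viewers.
4. Compare the crystal contacts at both sites, as packing may hold the tail in A or displace it in B.

In the paper, show omit density for both copies at the same contour, stating the map type, and report each copy's occupancy, mean B factor and real-space correlation. Base the interaction figure on chain A, mentioning any lattice contact, and say that the tail is disordered in B.

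A remaining validation flag is acceptable when explained, so this need not delay deposition.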